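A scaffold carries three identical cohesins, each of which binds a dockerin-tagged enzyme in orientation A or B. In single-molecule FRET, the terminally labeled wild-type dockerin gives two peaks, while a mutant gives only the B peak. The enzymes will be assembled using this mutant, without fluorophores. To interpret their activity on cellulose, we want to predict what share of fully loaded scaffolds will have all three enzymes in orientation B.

For independent sites, the share is (1−f)³, where f is the fraction of unlabeled mutant in A. Setting f to zero assumes something FRET never measured.

Write the odds of A as f/(1−f). At equilibrium, free energy contributions multiply these odds. Let W be the unlabeled wild-type odds, M the mutation's factor, and D and D′ the dye's factors in wild type and mutant.

- Labeled wild type has odds WD.
- Labeled mutant has odds WMD′.
- Your enzymes have odds WM.

Even a terminal dye has different surroundings in each orientation and can destabilize A alone. WD can then give two peaks while WMD′ gives one. Yet if, for illustration, W is 6 and M is one third, f is two thirds, and only one scaffold in 27 is entirely B.

Because D′ need not equal D, wild type cannot supply the correction. Measure labeled and unlabeled mutant in one independent assay, such as single-molecule pulling if the orientations differ mechanically. Their odds ratio gives D′, and the unlabeled fraction belongs in (1−f)³. Vary the contact time, since brief contacts may reflect association rates rather than equilibrium.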